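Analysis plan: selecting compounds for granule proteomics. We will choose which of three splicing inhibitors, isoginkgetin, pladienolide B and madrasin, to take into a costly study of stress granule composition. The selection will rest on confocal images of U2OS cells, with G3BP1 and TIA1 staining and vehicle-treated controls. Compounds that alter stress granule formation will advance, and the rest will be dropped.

Each compound and vehicle will be imaged with and without arsenite (0.25 mM, final 30 min). Isoginkgetin and prolonged pladienolide B nearly abolish arsenite-induced granules, so unstressed images would wrongly eliminate both. Madrasin would advance for the wrong reason, since its G3BP1/TIA1 puncta are not canonical granules. Any drug-only puncta will be stained for eIF3b, eIF4B and RPS6 and tested separately with cycloheximide and ISRIB, alongside arsenite controls. Weighing these results together, we will set aside puncta that lack the markers and resist both drugs, and advance compounds that change canonical granule frequency or area.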